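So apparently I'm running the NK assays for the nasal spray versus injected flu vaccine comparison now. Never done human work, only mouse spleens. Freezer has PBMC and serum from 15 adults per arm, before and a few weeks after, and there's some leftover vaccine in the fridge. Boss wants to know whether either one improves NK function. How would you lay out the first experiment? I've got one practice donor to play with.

I'd use the practice donor to establish an antibody-dependent NK assay, since vaccination most plausibly improves function through antibodies.

Coat a plate overnight with the injected vaccine (try 1 µg/mL haemagglutinin), block, add heat-inactivated serum at 1:10, 1:100 and 1:1,000, then wash. Add 500,000 thawed, overnight-rested PBMC per well with anti-CD107a for five hours, adding monensin and brefeldin after one. Read CD107a and IFN-gamma on live CD3-negative, CD56-positive cells. Include no-serum, no-antigen and K562 controls, and avoid gating on CD16, which sheds.

Then test all paired sera on that donor at a non-saturating dilution, so bank plenty of vials. CD107a is likelier to rise after injection than spray, but results vary between labs, so check the direction in a few pairs first.

To detect changes in the cells themselves, test participants' PBMC for 18 hours with and without vaccine in one pooled serum, intact and protein G-depleted, and separately with K562. Prioritise IFN-gamma, since the pool's flu antibodies already drive CD107a, and stratify by cytomegalovirus status, as seropositive donors may show little boost. Run each person's pair together, balance arms across runs, and compare changes between arms.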